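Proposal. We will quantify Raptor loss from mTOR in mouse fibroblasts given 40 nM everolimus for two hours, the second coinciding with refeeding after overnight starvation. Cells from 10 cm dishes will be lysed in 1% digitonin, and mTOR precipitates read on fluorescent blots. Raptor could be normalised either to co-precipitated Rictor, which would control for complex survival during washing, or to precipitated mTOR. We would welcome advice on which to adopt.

Review. A denominator must be indifferent to the treatment in the very assay being used. The case for the first option rests on a different assay, since mTORC2's reputation for resisting brief rapalog exposure comes largely from substrate phosphorylation. That is governed by phosphatases and feedback as well as by the kinase, and it can stay level while the amount of extractable complex changes.

If Rictor falls along with Raptor, dividing one by the other will understate the Raptor loss. Equal proportional falls would cancel, and you would report that everolimus did nothing. A normal phospho-AKT blot would give no warning.

Such a fall is what to expect here. With these cells and this detergent, two hours of everolimus reduces both partners in mTOR precipitates, although phospho-AKT S473 is preserved. The reason has not been established. Please normalise to precipitated mTOR, and treat Rictor as a second outcome. For each partner, divide the partner-to-mTOR ratio with drug by the same ratio with vehicle, across at least four matched biological replicates. Measure phospho-S6 and phospho-AKT in those lysates too, and describe any Rictor decrease as reduced recoverable association.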